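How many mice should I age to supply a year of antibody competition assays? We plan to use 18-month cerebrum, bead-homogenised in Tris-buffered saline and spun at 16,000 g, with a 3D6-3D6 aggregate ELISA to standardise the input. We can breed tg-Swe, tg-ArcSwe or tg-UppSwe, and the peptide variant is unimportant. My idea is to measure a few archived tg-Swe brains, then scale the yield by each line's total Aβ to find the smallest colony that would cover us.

That calculation would make tg-UppSwe look like the most expensive option, when it is your best starting choice. Despite having much less total Aβ at 18 months, it gives more 3D6-3D6 signal than either other line in your fraction. It drops to last after 100,000 g, so ultracentrifuged yields would also distort your budget.

Measure several archived 18-month brains from each line instead. Homogenise at 1:5 tissue to buffer, spin for one hour at 16,000 g and 4 °C, and run dilution series with a wild-type blank. Find the dilution that gives your required input signal, then calculate:

Wells per brain = supernatant volume × dilution factor ÷ volume per well.

Mice needed = total wells ÷ wells per brain, rounded up, plus an allowance for losses and animal variation.

Treat lines that differ by less than the animal scatter as equal. Mix the extract during dispensing as a precaution, and do not clarify it further. Budget for tg-UppSwe, and set the colony size from its measured 16,000 g yield.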